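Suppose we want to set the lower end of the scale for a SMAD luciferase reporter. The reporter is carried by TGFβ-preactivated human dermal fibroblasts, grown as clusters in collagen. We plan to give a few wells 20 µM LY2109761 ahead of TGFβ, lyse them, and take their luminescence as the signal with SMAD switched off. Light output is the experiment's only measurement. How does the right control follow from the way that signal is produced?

Start with the source of the light. TGFβ activates its receptor, the receptor activates SMAD, and SMAD drives luciferase production. The reading therefore has two terms:

Measured light = background + SMAD-driven light.

A control for the bottom of the scale must remove the second term while leaving the cells alive. In these fibroblasts, 20 µM LY2109761 does both.

Next, ask whether anything else the drug does undermines that purpose. At 20 µM it induces these clusters to remodel collagen through MEK–ERK, even without added TGFβ, whereas 2 µM suppresses remodeling. If we were using collagen remodeling to judge receptor dependence, the reading would gain a drug-driven term. We would then need a dose series scored on remodeling, with inhibitor-only wells.

Here we measure only the SMAD reporter, which stays silent at the high dose. The ordinary subtraction follows:

SMAD-driven light = sample reading − mean reading of inhibited wells.

Keep the 20 µM control, match DMSO across wells at 0.2% or less, and set the scale as planned.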